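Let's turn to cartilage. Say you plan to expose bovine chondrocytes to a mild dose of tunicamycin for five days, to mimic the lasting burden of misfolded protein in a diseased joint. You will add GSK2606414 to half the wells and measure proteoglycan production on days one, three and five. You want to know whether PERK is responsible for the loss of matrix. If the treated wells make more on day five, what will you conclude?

Before you answer, you need to look at a second sensor. In Zika-infected human lung epithelial cells, this drug blocks PERK and also partially lowers IRE1α phosphorylation late in infection, while sparing it early. So a treatment can pass its first-day check and be affecting two branches by the end. Whether that happens in chemically stressed chondrocytes is unsettled, and you shouldn't assume selectivity.

Go to day five, your last measurement. Blot drug and vehicle samples for PERK, phospho-IRE1α and total IRE1α, with unstressed controls of the same age. Read PERK by its band shift. Take low exposures, divide phosphorylated by total IRE1α, normalize to the unstressed vehicle control, and compare across three independent repeats.

A fall in that ratio means you describe a treatment that lowers phosphorylation of both sensors. You then check days one and three and try PERK-null cells, where a drug-induced drop indicates off-target action.

The result you are looking for is blocked PERK with an unchanged ratio, which makes this confound unlikely on day five. With that blot in hand, attribute the day-five matrix recovery to PERK.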